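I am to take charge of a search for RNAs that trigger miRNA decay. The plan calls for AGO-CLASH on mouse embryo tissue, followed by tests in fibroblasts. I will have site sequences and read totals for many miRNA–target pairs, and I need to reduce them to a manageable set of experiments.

Sorting by reads is tempting, but in this setup they say little about which conserved, well-paired sites cause decay. I could discard a real trigger that way.

I'll enrich for our miRNAs, require conserved seed and 3′ pairing, and put the most negative 3′ binding energies first. That order isn't demonstrably better, and counts have served some labs better than others, so I'll see how known triggers fare under both. Either way, thinly covered sites stay eligible, and I'll call something a trigger only after knockdown and site deletion.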